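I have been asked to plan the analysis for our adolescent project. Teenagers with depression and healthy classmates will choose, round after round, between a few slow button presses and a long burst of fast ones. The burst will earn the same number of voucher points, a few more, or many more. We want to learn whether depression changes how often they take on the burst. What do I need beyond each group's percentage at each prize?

I need each teenager's own record. In some samples doing grip tasks, depressed patients choose hard on every trial about three times as often as controls, which makes the whole group look more willing to work for little. That varies from lab to lab, and button pressing in adolescents may behave differently, so I have to look for myself.

First I will count, in each group, those who take the burst on every round. Then I will estimate the group difference at the smallest prize, at the largest, and in the rise between them, with confidence intervals. I will do this once with everyone and once without those teenagers.

Suppose a shortfall at the largest prize shows up only on the second pass. I will call it provisional, because taking more top scorers out of one group lowers its mean automatically.

If such teenagers are few and evenly spread, and my estimates hardly shift, I will give the counts and keep everyone. Otherwise, both analyses go into the report alongside the rates.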